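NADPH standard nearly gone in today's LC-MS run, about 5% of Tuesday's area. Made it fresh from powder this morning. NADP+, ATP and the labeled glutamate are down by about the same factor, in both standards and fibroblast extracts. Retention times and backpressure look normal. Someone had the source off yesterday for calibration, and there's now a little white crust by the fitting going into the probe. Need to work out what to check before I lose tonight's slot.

My best bet is a leak at the probe fitting, since the crust suggests dried buffer and a post-column leak can leave retention and pressure normal. Everything fell together, so the NADPH stock isn't the problem.

- I'll check the fitting with a tissue under flow, with voltage off and the source cool. Then I'll stop flow, clean and reseat it, replace any damaged ferrule and reinject.
- If signal stays low, I'll compare probe position, gas and voltage connections and tune settings with Tuesday's.
- Next I'll infuse calibrant. Normal signal points to the LC side, while weak signal suggests a blocked needle or dirty inlet, so I'd swap or clean those.

If three standard injections approach Tuesday's area, I'll run. Otherwise, the extracts stay at -80°C while I call the facility manager.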